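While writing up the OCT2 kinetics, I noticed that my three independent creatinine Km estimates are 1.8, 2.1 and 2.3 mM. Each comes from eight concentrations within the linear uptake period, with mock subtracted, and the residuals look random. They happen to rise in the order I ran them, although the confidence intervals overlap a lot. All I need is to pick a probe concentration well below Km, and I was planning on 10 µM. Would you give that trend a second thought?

No, I wouldn't. Three estimates land in ascending order by chance one time in six, and a spread of 1.8 to 2.3 mM with overlapping intervals is good agreement for independent transport experiments.

Go ahead with 10 µM. It is about 0.5% of Km, so uptake will be essentially proportional to concentration whichever estimate is closest. For the write-up, report 2.1 ± 0.3 mM (mean ± SD, n = 3).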